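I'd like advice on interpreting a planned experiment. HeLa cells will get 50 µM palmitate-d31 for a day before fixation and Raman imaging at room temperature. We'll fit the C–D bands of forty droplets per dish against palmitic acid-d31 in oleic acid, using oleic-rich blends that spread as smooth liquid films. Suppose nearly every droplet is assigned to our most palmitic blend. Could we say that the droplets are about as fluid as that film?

Notice that your answers would be piling up at one end of a scale whose members are all in one physical state. A fit can only choose among the shapes it is offered. Samples in some other state get assigned to the nearest edge, however distant, and their agreement can pass for precision.

Your films are all liquid, whereas a day at that palmitate dose gives ordered droplets, with a narrower band at lower wavenumber. You would be overstating their disorder and erasing differences among them, so the claim would not follow. Adding more palmitic acid is no cure. Those blends also fail to reproduce the droplet band, probably because they don't mix completely, and at two parts oleic to one part palmitic the spectrum already varies across a spot.

Rebuild the scale from the phospholipids DPPC-d62 and DOPC, which between them span nearly everything seen in these cells. Combine them in chloroform at DOPC/DPPC-d62 ratios from 0 to 8 in half steps, dry them on calcium fluoride, and check about ten positions per spot. Your droplets should resemble almost pure DPPC-d62. Inspect the residuals at that end too, and label droplets that peak at still lower wavenumber as out of range.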